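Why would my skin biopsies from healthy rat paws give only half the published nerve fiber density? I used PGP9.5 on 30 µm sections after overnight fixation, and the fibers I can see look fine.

My best bet is that overfixation and thin sections are hiding the finest fibers. Many published counts use 50 µm sections and Zamboni's or PLP fixative, and formalin can reduce PGP9.5 detection while leaving thicker fibers looking fine.

First check that the paper used the same paw site, thickness and counting rule. Counting branches or fragments gives much higher values than counting only basement membrane crossings per millimeter, and footpads differ from the surrounding skin.

If those match, try citrate retrieval on spare sections, stained free-floating with 0.3% Triton and primary for 24 to 48 hours. Count while focusing through the full depth. A higher count points to masking or poor penetration.

For new biopsies, fix in cold Zamboni's for a few hours to overnight, cryoprotect, and cut at 50 µm perpendicular to the surface.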